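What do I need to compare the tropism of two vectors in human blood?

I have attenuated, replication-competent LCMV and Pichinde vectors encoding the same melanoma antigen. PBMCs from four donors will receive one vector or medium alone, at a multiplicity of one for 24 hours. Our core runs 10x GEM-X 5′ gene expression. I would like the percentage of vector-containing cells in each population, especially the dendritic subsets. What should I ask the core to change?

Ask them to change the alignment reference and leave the chemistry alone. You may be advised to spike in viral primers because arenavirus transcripts lack poly(A). In practice, the stock oligo-dT primer recovers plenty of RNA from both vectors, although the mechanism has not been established.

1. Since dendritic subsets matter to you, enrich HLA-DR-positive cells before loading. Even then, 3,000 cells will provide only dozens per rare subset.
2. Prepare the libraries as the kit directs, and sequence to at least 30,000 reads per cell.
3. Give the core each vector's NP, GP, L and Z coding sequences, plus the antigen's, to append to the human reference as annotated genes. Have every sample aligned to it, including the medium controls. This is the essential step, since viral reads otherwise go uncounted. If the antigen matches a human gene, treat its reads cautiously.
4. Score cells with any detected vector gene as positive. For each donor and population, calculate 100 × positive cells / total cells. Give depth-normalized NP expression in positive cells as a separate measure of load.
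5. Verify that controls have no positives and that signal is concentrated in monocytes and dendritic cells. Expect roughly a third of monocytes, around one B cell in a hundred, and fewer T or NK cells. Inspect exposed lymphocytes and empty droplets too, because medium controls cannot expose ambient viral RNA. Tighten the threshold if needed.
6. To examine host responses, compare positive, exposed negative and control cells within each population.

Your percentages will describe RNA detection, which neither proves productive infection nor catches every infected cell for certain. Whether specific primers would improve sensitivity in droplets is untested. I would consider them only if counts stayed low while an independent assay, such as antigen staining by flow, showed clear infection.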